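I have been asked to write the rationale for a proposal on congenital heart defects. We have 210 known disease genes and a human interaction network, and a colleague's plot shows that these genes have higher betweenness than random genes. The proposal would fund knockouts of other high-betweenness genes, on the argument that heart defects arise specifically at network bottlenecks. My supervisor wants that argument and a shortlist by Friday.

First I need non-disease controls with the same mix of functions. Our genes probably favor developmental signaling, which could bring high betweenness by itself, and matching degree would leave that open. Since genes carry several annotations, I'll start with an equally large random set and propose single-gene swaps, keeping those that reduce the summed squared differences in counts per biological process until they plateau. I'll repeat this for 1,000 sets. If our genes still stand out, the rationale has support, though no causal proof. Otherwise, I can't justify the shortlist with that argument.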